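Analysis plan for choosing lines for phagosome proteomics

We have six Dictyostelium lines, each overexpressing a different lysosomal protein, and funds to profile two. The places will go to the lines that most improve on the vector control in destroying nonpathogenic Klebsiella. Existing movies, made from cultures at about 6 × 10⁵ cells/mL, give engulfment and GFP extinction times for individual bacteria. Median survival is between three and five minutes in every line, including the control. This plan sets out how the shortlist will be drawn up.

The shortlist will rest on new recordings in which the control has been deliberately slowed. It is currently so quick that useful and inactive constructs could look alike, and a ranking might largely reflect noise.

1. Grow the vector line to 0.7, 2, 3.5 and 5 × 10⁶/mL. Select the first density in that series at which half the bacteria stay fluorescent for 15–20 minutes and amoebae move and eat normally. The response to density is unexplained and may differ in our background, so ranking waits on this check.

2. Bring every line to the selected density by seeding at target / 2^(t/d), where t is growth time and d is that line's measured doubling time. Otherwise, a slow grower could win simply by being sparser.

3. Run the control alongside the candidates on eight independent days. For each day, integrate the Kaplan–Meier fluorescence survival curves over 0–75 minutes and score candidates as 100 × control area / candidate area.

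4. Advance up to two lines with the highest scores consistently above 100, after confirming comparable phagocytosis and macropinocytosis and no trend with harvest counts. Prepare proteomics samples at the same density, because the advantage may not hold elsewhere.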